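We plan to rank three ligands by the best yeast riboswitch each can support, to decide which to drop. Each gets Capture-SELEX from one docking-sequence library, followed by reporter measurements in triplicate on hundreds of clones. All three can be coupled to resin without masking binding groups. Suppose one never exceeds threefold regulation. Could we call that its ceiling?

**Best answer:** Noise is the obvious worry, but triplicates address that.

You would be inferring absence after a single way of recovering sequences, and whatever that method handles poorly looks nonexistent. Bacterial genomes of extreme GC content can likewise lose real gene clusters in assemblies built from short reads, possibly through library bias or collapsed repeats.

Here, RNAs must first pair with the capture oligonucleotide. Those that bury their docking sequence are discarded, and the best regulator can be among them, though how often is unknown. You could underestimate the ceiling and drop your best ligand.

Give each ligand a parallel column selection of about ten rounds. Screen late pools clone by clone even if their medians show no regulation, allowing about 300 clones to catch a 1% outlier. Rank on retransformed winners from either arm, and report each as "best found".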